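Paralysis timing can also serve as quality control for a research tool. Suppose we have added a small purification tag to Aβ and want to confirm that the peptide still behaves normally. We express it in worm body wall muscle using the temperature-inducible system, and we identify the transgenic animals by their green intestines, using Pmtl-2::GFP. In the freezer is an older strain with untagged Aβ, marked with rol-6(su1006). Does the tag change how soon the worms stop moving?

Most people would thaw the old strain and compare curves. But Rollers, awkward as they look, paralyze later than GFP worms carrying the same construct. A tag that weakens Aβ could therefore appear neutral, because both strains are delayed.

Instead, use untagged wild-type Aβ with the same GFP marker and smg-1 background. Run the pair together at least three times, subtracting the reference's time to half paralysis from the tagged strain's. The Roller delay rests on few strains, so to learn its size, measure one construct with both markers yourself.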